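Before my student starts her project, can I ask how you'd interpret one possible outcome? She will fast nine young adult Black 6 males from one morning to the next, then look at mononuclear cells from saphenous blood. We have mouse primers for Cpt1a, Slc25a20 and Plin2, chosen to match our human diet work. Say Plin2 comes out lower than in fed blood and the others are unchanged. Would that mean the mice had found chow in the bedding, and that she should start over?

No, properly fasted mice can give you exactly that. Your three PPARα targets go up in people, but in mononuclear cells from young C57BL/6 males after 24 hours without food, Plin2 goes down and the other two don't clearly climb. She could repeat the fast in spotless cages and get the same answer.

The genes to add are Srebf1, Insig1 and Scd1, from the SREBP-1 pathway. They fall in these mice, probably because insulin drops. Different labs have had different results, so have her try both sets in your animals before she gives up on one. Here is how I would arrange it.

1. Order the extra assays now, choosing Srebf1a primers for Srebf1.
2. Two hours after the lights come on, collect 200 μl from each mouse while it still has its normal chow.
3. Let the mice recover for a week. At that same hour, weigh them and move them to clean cages with water only, then bleed them 24 hours later.
4. Weigh them again, and compare blood ketones with the fed reading. Lost weight and higher ketones are what will answer your worry about stray food.
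5. Prepare the cells identically each time and run all six genes, making sure that the reference genes don't shift with fasting.
6. Compare each mouse with its own fed sample, then look at the nine together. Expect all three added genes to be lower overall, with a smaller change in some animals.

If both sets are unresponsive, ask whether nine mice are enough, whether they had eaten before the baseline bleed, whether the transcripts are comfortably detectable, and whether the cell mixture changed. If your original markers do rise, she can use them. If she gets the outcome you describe and the SREBP-1 genes are down, she should use those as her readout, keep the samples and continue the project.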